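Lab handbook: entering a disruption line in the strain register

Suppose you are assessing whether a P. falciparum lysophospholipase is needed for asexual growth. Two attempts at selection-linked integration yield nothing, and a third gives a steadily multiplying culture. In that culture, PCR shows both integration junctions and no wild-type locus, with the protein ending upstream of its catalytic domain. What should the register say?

Empty selections mislead when they are taken as proof that a gene is needed. Here the third attempt supplies a verified, growing disruption, so the ordinary reading applies.

1. File the junction and wild-type PCRs, because they show that intact parasites are not sustaining the culture.
2. Attach the truncation map, because it shows that the catalytic domain is lost.
3. Note the strain, medium and gas, because the verdict covers asexual growth in those conditions.
4. Register the gene as dispensable without making a conditional line, since the living mutant answers the question.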